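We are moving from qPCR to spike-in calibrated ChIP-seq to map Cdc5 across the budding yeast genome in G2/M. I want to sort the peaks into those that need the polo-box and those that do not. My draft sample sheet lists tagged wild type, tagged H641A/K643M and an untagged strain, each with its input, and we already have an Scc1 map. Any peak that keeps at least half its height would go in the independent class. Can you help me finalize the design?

Add W517F/V518A/L530A and classify your peaks with that allele. It disrupts the peptide-binding cleft and removes nearly all Cdc5 from cohesin sites, as does W517F/H641A/K643M. Your current mutant changes only the phosphate pincer. Expect it to keep around half or more of the signal there, which would put many docking-dependent peaks in your independent class. Spike-in calibration cannot correct for protein that is still bound.

1. Express the tagged allele from the CDC5 promoter in a strain with a repressible wild-type copy, because this cleft mutant cannot sustain growth. Use the same background for the controls.

2. Arrest in G1, repress for about 30 minutes, and release into a G2/M block with repression maintained.

3. Blot a sample of each culture to confirm equal amounts of tagged protein. Add the same proportion of spike-in cells to every ChIP sample.

4. For each peak, calculate (mutant − untagged)/(wild type − untagged) from calibrated ChIP/input values. Label the pincer strain as a partial loss of function if you keep it.

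5. Look first at arm peaks that overlap Scc1, where the cleft mutant should approach zero. Centromeres are a poor benchmark because they carry little Cdc5 for their amount of cohesin.

6. Test the cohesin peaks from the partner's side, since cleft substitutions might disturb folding. Change Scc1 serines 183, 194, 195, 219 and 220 to alanine together, and confirm that this Scc1 still binds chromosomes. Mutating only its Cdk consensus sites will leave recruitment intact.

7. Consider another recruitment route only for peaks that survive the cleft mutation. Expect subtelomeric signal to be among them.

These expected sizes rest on limited evidence, so sequence independent cultures and inspect your own distribution of retained fractions before fixing a cutoff.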